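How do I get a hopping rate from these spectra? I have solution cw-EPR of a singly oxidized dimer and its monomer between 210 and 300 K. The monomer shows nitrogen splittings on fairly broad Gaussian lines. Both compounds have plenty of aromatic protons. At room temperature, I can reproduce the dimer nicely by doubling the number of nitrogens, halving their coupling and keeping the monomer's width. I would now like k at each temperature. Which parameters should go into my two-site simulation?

**Best answer**

You need the proton couplings hidden inside those lines. Hopping averages them too, narrowing their contribution by up to √2. Treating them as fixed width should make simulations too broad at the true rate, giving poor fits or inflated rates.

Your room-temperature fit proves neither that protons are negligible nor that exchange has reached the fast limit. Finite hopping adds broadening, 1/T₂ ≈ Δω²/(8k), where Δω is the angular frequency difference between sites. This can cancel the proton narrowing.

1. Make sure your monomer includes the linker, and fit its resolved couplings.
2. Record frozen-solution ¹H ENDOR of both compounds, for example Q-band Mims at 80 K. Matching spectra support transferring the monomer's couplings.
3. Simulate the ENDOR before trusting DFT, which can put too much spin on the linker. If necessary, fit the fraction of spin on the core, keeping the DFT pattern within each fragment and recalculating tensors with distributed point dipoles. These are traceless, so add contact terms, such as rescaled DFT values.
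4. Put the largest isotropic proton couplings into the exchange model beside nitrogen. Each nucleus couples only while the spin occupies its site.
5. Refit the monomer's residual width at every temperature, using this model with negligible exchange. **Reusing the apparent width counts the protons twice.**
6. Fix those widths and fit only k to the dimer. Take the uncertainty from the rates that raise the root-mean-square deviation by 5%.

Also measure a similarly sized, fully delocalized dimer. Wherever it broadens, tumbling is interfering, so leave those temperatures out of any Eyring analysis. Compare monomer and dimer near-infrared bands too, since EPR narrowing alone cannot distinguish hopping from coherent delocalization, where this model does not apply.

The evidence for this approach is limited, and the cancellation and bias direction are inferred from theory. Fit with and without protons to see your own bias.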